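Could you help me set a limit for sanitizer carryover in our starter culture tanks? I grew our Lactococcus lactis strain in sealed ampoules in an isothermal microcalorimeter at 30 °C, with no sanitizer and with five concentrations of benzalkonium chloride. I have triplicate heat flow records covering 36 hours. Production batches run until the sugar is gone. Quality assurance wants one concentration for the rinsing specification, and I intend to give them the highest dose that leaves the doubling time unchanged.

Your batches have to finish, so the limit must protect every metabolic phase. Doubling time describes only the start, and a later phase may be much more sensitive. It also blends maximal rate with nutrient affinity, whose changes can cancel. Work out both before choosing a number.

1. Integrate each heat flow record P to get cumulative heat H, and plot P against H. This removes delays.

2. Split the curves into consecutive phases at peaks and shoulders. Keep H cumulative, and leave out transitions and late stress tails.

3. Describe each phase separately by P = r0·H·(H0 − H)/(H0 − H + Hf). Here r0 is the maximal rate, H0 is the extrapolated heat at nutrient exhaustion, and Hf is the half-saturation constant, which rises as apparent affinity falls. For a heavy inoculum, add its heat equivalent to the leading H.

4. Read the peak (Hm, Pm) and scan s between 0.5 and 1, calculating H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. Keep the smallest residuals, trying neighboring peak coordinates too.

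5. Look for a residual standard deviation below about 1.5% of peak power and a first-phase initial slope matching r0·H0/(H0 + Hf). Vary the fitting range and peak height to test stability. Near s = 0.5, r0 and Hf are inseparable. Leave phases peaking before H0/2 unfitted.

6. For matching phases, calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control. Plot y against x, joining increasing doses. From the control at (0.5, 0.5), downward movement means a lower maximal rate, movement toward the origin means lower affinity, and sideways movement means compensation.

Base your limit on the highest dose up to which both coordinates stay within control scatter in every phase, and tell quality assurance which phase set it. The approach rests on few traces with two metals, so confirm the limit in a complete pilot batch.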